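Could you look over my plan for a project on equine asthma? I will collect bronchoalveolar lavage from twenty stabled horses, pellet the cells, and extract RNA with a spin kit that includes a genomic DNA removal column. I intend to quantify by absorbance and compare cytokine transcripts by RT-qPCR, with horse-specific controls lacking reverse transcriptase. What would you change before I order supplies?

Most people would trust the column and add DNase if worried. In human sputum from stable COPD, however, bacterial DNA gets past that column, probably sheltered in bacteria that withstand lysis. Your lavage may behave similarly. Such DNA would inflate absorbance without appearing in horse-specific controls. In sputum, repeated DNase can cost a third to a half of the nucleic acid and gives higher Ct values than bead treatment.

Order RNeasy Plus Mini and mixed 0.5 and 1.0 mm ceramic beads. The kit matters, since beads leave DNA in sputum extracted with TRIzol, Direct-zol or TriPep.

Vortex one million cells with the beads for 5 minutes in the recommended volume of lysis buffer. Centrifuge at 12,000 × g for 1 minute, run the supernatant through the eliminator column, and purify the flow-through.

To see whether this clears your lavage, amplify the RNA without reverse transcription using universal bacterial primers, beside an extraction blank and an aliquot spiked with bacterial DNA. Test the polymerase without template first, as some contain bacterial DNA. Add DNase only if samples show bands and blanks do not.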